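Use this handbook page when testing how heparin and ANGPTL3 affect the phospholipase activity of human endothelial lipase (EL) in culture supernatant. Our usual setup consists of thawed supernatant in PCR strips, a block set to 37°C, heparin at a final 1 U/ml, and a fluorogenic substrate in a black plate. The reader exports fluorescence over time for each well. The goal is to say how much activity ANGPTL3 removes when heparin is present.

Soluble EL is short-lived at 37°C, and heparin can shorten its life further. Expect half the activity to disappear in about 25 minutes ordinarily, or about 15 at our heparin dose. These figures are provisional and the mechanism is unknown, so measure them for each batch.

1. Always include a heparin-only strip beside the untreated, ANGPTL3-only and combined strips. This matters most, because without it you will attribute heparin's extra decay to ANGPTL3.
2. Work out how much heparin came from harvesting and make it equal throughout. Compare with supernatant collected without heparin, since carryover might also change stability.
3. Assemble on ice, adding heparin before ANGPTL3. Cold slows decay, and heparin prevents inhibition but cannot reverse it.
4. Move the strips to the block together, since ANGPTL3 works poorly at lower temperatures. Withdraw aliquots at 0, 5, 10, 20, 30 and 60 minutes, because most of the loss comes early.
5. Read at room temperature to limit further loss. Use the linear slope minus the blank so that background does not count as activity.
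6. Give a spare untreated aliquot heparin just before it is read. Interference with detection should show at once, whereas accelerated inactivation needs incubation.
7. Plot ln(activity) against time for each strip, dropping points near background because they distort the fit. The slope is −k, and the half-life is ln(2)/k. If the line curves, interpolate when half the activity remains. Compare within a batch, since preparations can differ.
8. Report inhibition in heparin as 1 − (combined / heparin-only), and inhibition without it as 1 − (ANGPTL3-only / untreated), always pairing equal times. Merely dividing by starting values leaves the unequal decay in your answer.

When the combined strip tracks the heparin-only strip, ANGPTL3 is having no detectable effect, even if both lie well below untreated EL.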